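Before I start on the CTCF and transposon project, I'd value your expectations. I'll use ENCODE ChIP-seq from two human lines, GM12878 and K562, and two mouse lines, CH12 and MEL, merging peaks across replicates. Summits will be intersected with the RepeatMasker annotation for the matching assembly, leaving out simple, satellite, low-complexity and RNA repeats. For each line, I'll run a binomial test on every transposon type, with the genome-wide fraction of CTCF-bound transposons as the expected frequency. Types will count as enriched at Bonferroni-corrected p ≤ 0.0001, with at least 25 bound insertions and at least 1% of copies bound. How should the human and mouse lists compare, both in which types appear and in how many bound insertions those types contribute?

The main influence on these lists is which transposons carried CTCF motifs and how far they spread. In rodents, B2-family SINEs carried a motif and expanded to hundreds of thousands of copies. The comparable primate expansion, Alu, supplied few CTCF sites for its size, so human binding comes from smaller families. Filter by RepeatMasker class so that the tRNA-derived B2 elements stay in as SINEs.

One concern is that your test treats the species differently. Abundant bound B2 copies raise the mouse background, and faster rodent sequence divergence leaves fewer ancient insertions recognizable. An old family could therefore pass in human yet miss the significance or 25-copy threshold in mouse. This affects borderline types and means absence from a list does not show absence of binding, but it cannot create a difference of thousands of sites.

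Short reads will also miss some young, nearly identical copies. That would mainly undercount the younger mouse B2 subfamilies, so it would narrow the expected gap without reversing it.

I expect largely different lists, with much better agreement between the two lines of each species than across species. Mouse should be dominated by B3, B3A and the B2_Mm subfamilies, with some rodent LTR elements. Human should show a more even mixture of LTR elements and DNA transposons, with likely candidates including LTR13, LTR41, LTR50, MER20 and MER91. Several of those predate the primate-rodent split, so a human-only enrichment need not mean a primate-specific family, and a few may appear in both lists. As a rough estimate, enriched types should contribute around ten thousand or more bound insertions per mouse line, mostly B2, against one to a few thousand per human line. Mouse should therefore lead severalfold or more in bound insertions, even if the human list names as many types or more.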